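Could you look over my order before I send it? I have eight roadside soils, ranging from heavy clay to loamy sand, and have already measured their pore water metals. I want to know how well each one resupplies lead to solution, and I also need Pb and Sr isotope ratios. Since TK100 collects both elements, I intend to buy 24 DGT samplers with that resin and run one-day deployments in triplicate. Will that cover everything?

Add 24 Chelex samplers and use those to answer the resupply question. TK100 sheds protons during uptake, which probably dislodges Pb from the adjacent soil. It could overstate resupply by roughly threefold, or as much as tenfold in poorly buffered soil. With your range of textures, no single factor would correct that.

Run both types at the same moisture and temperature for the same time. For each, calculate bound mass as eluate concentration times the combined layer and eluate volume, divided by the recovery for that resin and fraction. Multiply this mass by diffusion layer thickness, then divide by the product of diffusion coefficient, window area and time. Dividing the resulting concentration by pore water Pb gives R. Report the Chelex value, reading about 0.2 as limited resupply. A higher TK100 value is suspect even if it stays under 1.

Your TK100 samplers remain the right choice for Sr and the isotopes. However, roadside soils can mix petrol-derived and geological Pb, and agreement between resins is untested for such mixtures, so compare their Pb isotope ratios too.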